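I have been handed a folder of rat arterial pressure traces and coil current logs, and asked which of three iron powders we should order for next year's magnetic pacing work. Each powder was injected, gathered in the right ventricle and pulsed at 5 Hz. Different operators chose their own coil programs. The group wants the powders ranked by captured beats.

I need to read the current logs before ranking anything. A holding current or brief gap nearly abolishes capture, apparently because the particles cannot loosen and hit the wall again. A good powder could therefore look useless while being well retained. I will compare synchronized pressure beats only among runs with matched peak fields and about 40 ms on, followed by 160 ms at true zero. Any powder lacking such runs needs retesting that way, despite the washout. Little is known about intermediate settings, so I will not attempt a numerical correction.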